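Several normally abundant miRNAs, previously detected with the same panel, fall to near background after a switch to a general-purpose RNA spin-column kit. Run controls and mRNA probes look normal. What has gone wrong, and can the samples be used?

The new kit has most likely washed your miRNAs away. Many general-purpose columns use binding conditions that retain only RNA longer than about 200 nucleotides, so mRNAs come through normally. The run controls are added after extraction and cannot reveal the loss.

To confirm it, check the kit's size cutoff, then compare an old and a new extract by RT-qPCR for an abundant miRNA such as miR-16 or let-7a. A delay of several cycles with unchanged mRNA settles it. If the miRNAs are present, suspect guanidine or ethanol carryover inhibiting ligation, although normal ligation controls make that unlikely.

These extracts are fine for mRNA work, but I wouldn't use them for miRNA profiling. The loss varies between miRNAs, so normalization cannot correct it, and more input or another cleanup won't restore what is gone.

Re-extract any remaining tissue, cells or lysate with a kit that retains small RNA, such as miRNeasy or mirVana. Your current kit may also have a small RNA protocol, usually with more ethanol at binding and a different wash. If you saved the first flow-through, the miRNAs can often be recovered from it on a fresh column with extra ethanol. Otherwise you will need new samples.

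Test the method on one spare sample first, and use it for every sample you intend to compare.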